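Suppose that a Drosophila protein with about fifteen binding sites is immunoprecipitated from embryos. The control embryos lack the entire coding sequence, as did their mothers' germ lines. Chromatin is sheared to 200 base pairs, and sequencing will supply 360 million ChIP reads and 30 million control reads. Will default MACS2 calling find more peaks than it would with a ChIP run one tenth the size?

Maternal protein could spoil an embryonic control, but these mothers supply none.

The important feature is a lopsided comparison that software must even out. Rescaled counts are not a smaller random sample, and a detection procedure need not treat the two alike. Here the imbalance is twelvefold, and the larger run may yield about half as many peaks, understating the protein's targets. That direction is an unexplained observation from one factor and an early MACS2 version, so it needs checking.

Since internal scaling cannot be trusted to mimic subsampling, draw five random subsets of 36 million reads before duplicate removal. Call each against the control at q = 0.05, using the full library only as a diagnostic. Next, assess completeness by calling the subsets at p = 0.001, with `--scale-to large --nomodel` and `--extsize` set to the cross-correlation fragment length. Apply irreproducible discovery rate analysis to every pair, retain peaks consistently passing 0.01, and compare these with the default subset calls.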